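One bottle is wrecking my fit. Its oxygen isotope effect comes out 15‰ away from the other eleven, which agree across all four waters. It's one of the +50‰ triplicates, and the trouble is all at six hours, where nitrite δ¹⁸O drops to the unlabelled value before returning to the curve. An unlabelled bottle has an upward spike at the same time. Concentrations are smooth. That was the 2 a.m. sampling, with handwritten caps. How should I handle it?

The two six-hour samples were almost certainly swapped. Opposite excursions at the same time, followed by recovery, are just what mixed-up caps would produce, and the concentrations stay smooth because both bottles were running at similar rates.

- Exchange the two points in a copy of the data. Each should land on the other bottle's curve, within the usual scatter.
- If any liquid remains, measure the water δ¹⁸O in both vials. That identifies their source independently of your fit. Nitrate δ¹⁸O from the same vials should also look swapped, if enough had formed.
- Check the autosampler order and rerun any leftover nitrite. If the anomaly disappears, the mix-up happened during analysis and you can use the new values.

If the water confirms the swap, reassign everything measured from those vials, including concentrations and δ¹⁵N. If you can't confirm it, or the points only move partway back, as cross-contamination would cause, drop those two samples and keep both bottles.

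Then refit, and the stray estimate should join the other eleven. Leave the raw file untouched, note the change in your methods, and report whether reassigning or omitting the points makes any difference. There is no need to repeat the incubation. For the next night sampling, use preprinted labels on the vial bodies and one cap colour per water.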